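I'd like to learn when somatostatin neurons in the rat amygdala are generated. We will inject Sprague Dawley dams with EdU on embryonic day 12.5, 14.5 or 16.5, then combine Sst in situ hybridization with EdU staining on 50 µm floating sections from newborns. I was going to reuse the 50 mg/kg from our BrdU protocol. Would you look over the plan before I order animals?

Halve that to one 25 mg/kg injection. Higher EdU doses bring smaller litters, whereas this one mostly preserves your yield and still resolves neurons by day of birth.

Treat one dam per day first and compare live births with your untreated colony. Take a pup from each litter, finish the hybridization, and incubate permeabilized sections in fresh click buffer for 30 minutes at room temperature, protected from light. Should regions born on the injection day stain weakly, fix detection before reaching for more EdU. With good litters and clear nuclei, order the rest and keep that dose.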